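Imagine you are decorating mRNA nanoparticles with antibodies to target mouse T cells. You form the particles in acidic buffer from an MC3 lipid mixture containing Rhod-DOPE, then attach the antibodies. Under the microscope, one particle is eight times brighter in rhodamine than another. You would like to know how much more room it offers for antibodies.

Eight times, you say? Expect about four. This dye's negative charge probably carries it into the core with positively charged MC3, the same way mRNA gets there. Its brightness therefore follows volume, which is why RNA per rhodamine scarcely changes with size. To compare areas, raise the brightness ratio to the two-thirds power, or label the PEG-lipid and read area directly. The mechanism is unproven and other formulations may differ, so plot log brightness against log scattering radius and look for a slope of three.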